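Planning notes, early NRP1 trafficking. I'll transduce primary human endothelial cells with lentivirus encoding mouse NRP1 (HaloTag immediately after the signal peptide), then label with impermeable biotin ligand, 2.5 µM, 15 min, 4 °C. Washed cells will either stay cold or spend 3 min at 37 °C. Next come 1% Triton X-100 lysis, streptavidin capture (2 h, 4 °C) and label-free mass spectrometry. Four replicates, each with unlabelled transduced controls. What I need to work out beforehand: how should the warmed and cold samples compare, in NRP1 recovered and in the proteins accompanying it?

Your capture relies on the label surviving and the receptor remaining extractable. HaloTag attachment is covalent, and both samples are labelled before warming, so internalized NRP1 stays recoverable after lysis. Three minutes is too short for appreciable lysosomal degradation, and shedding should be minor.

Triton pull-downs work best for soluble, stable complexes, whereas endothelial cells have abundant caveolae and cytoskeleton-linked junctions. Warming could move NRP1 into an insoluble pool, but a substantial fraction would have to move to alter recovery noticeably. That is unlikely for this readily extracted receptor, and a pellet blot would check it. Weak partners, including some coat adaptors, will be lost during the two-hour capture, which limits coverage without erasing differences in more stable complexes.

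Expect about equal NRP1 recovery, because you capture the same labelled cohort whether it is outside or inside. The accompanying proteins should overlap extensively, including surface and adhesion partners, with warming adding a modest enrichment of endocytic and early endosomal proteins. Only part of the cohort will have internalized, so large changes are unlikely. Use the unlabelled controls to identify bead binders and endogenous biotinylated proteins, then normalize partners to HaloTag or mouse-specific NRP1 peptides.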